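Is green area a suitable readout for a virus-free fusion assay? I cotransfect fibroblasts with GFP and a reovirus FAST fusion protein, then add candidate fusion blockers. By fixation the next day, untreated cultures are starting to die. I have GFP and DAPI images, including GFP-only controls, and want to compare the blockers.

Dying syncytia can lose GFP while their nuclei stay attached, so green area may miss your most heavily fused cells. Find syncytia in DAPI alone by merging closely spaced nuclei and keeping large clusters. Pick cutoffs that capture hand-marked syncytia but almost nothing in equally dense GFP-only controls. Compare blockers on cluster count and area, alongside green area and total nuclei, and check that the blockers do not cause clumping themselves. The evidence for fading comes from one viral system, so overlay your channels to see how many syncytia are dark.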